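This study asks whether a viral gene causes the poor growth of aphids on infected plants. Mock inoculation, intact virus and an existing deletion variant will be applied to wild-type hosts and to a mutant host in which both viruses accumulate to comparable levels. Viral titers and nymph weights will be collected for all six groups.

Attribution will rest on matching mechanisms. The host mutation may alter why growth falls, so comparable weights will neither exclude the gene nor validate that host.

We will record phloem ingestion electrically and remeasure growth rate after moving nymphs to healthy wild-type plants, always against identically handled mocks of the same genotype. Lower ingestion with recovery will count as deterrence, unreduced ingestion without recovery as inferred toxicity, and everything else as unresolved.

Intact virus in wild-type hosts sets the reference. If the deletion matches it at restored titer, the gene is unnecessary for triggering it. A different mechanism arising only with intact virus in mutants will be reported as latent activity.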